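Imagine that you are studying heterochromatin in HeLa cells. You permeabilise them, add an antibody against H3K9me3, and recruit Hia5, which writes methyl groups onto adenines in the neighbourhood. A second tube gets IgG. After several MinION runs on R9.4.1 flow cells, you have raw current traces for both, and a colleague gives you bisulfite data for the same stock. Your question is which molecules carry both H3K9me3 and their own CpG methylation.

Call the CpGs with Nanopolish or nanoHiMe, and call the 6mA separately in windows of about fifty bases.

Why bother, when Megalodon's all-context model offers both? A pore senses several bases at once, so a methylated adenine changes the signal of a CpG beside it. Megalodon then loses much of its CpG accuracy, perhaps because its network finds those patterns unfamiliar. You might expect that the cure is to model both marks together. Yet Nanopolish, a hidden Markov model caller that ignores 6mA, does about as well on CpGs as nanoHiMe, which accounts for it.

Here is the order of work. First, basecall with ordinary high-accuracy Guppy and align with minimap2. Second, run `nanopolish index` and then `nanopolish call-methylation`. You get a log-likelihood ratio for each CpG or tight cluster, with positive values favouring methylation. Third, label everything at or above 1.5 methylated and everything at or below minus 1.5 unmethylated. Whatever falls between belongs in neither your numerator nor your denominator.

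Fourth, give nanoHiMe the adenines, and resist shrinking those fifty-base windows, because accuracy shrinks too. Fifth, choose its threshold. Begin at a demanding log-likelihood ratio of 32 and move it around, watching the share of positive windows within peaks for antibody versus IgG. You are trading sensitivity against that ratio. Sixth, match the two sets of calls by read and location, and you have your doubly marked molecules.

Finally, bring out the bisulfite data. Examine correlation and average signed difference within the labelled heterochromatin, then outside it, since unlabelled DNA can flatter a global comparison. Do make this check, because the evidence comes from one tool's developers and concerns one Megalodon model. It tells us nothing about R10 pores or other neural callers.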